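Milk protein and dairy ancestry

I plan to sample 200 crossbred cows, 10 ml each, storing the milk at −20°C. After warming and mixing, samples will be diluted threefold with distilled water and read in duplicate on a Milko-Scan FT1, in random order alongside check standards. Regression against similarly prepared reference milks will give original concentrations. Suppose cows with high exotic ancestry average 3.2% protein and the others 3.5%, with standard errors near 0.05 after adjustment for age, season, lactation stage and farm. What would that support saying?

The obvious reading is that cows with high exotic ancestry have about 0.3 percentage points less milk protein. With a standard error near 0.05 on each mean, the 95% interval for that difference is roughly 0.16 to 0.44.

Dilution could undo this if it left too little signal or biased one group. However, the diluted samples contain about 1.07% and 1.17% protein, a gap roughly ten times typical infrared repeatability. Similarly prepared references correct for dilution effects, and random order spreads drift across both groups.

The reading holds. In this population, high exotic ancestry is associated with modestly lower protein concentration after adjustment for age, season, lactation stage and farm.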